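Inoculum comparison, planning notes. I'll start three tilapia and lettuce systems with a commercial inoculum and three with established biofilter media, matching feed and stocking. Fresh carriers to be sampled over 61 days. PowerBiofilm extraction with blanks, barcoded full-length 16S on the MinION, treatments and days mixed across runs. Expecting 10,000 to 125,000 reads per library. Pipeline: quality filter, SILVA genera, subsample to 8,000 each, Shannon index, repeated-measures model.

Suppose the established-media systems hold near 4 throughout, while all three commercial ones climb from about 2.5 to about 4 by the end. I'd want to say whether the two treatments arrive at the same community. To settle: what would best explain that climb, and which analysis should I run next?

Depth varies about twelvefold, but subsampling equalises it. Shannon 2.5 to 4 means roughly 12 to 55 effective genera (natural logs), which 8,000 reads captures comfortably. Missed rare genera carry too little weight to explain that climb. The best explanation is succession, with a few early colonisers giving way to a richer, more even biofilm.

Equal Shannon values can describe entirely different genera, so compare composition next. Calculate Bray-Curtis dissimilarities, plot each system's trajectory by PCoA, and examine treatment-by-day effects with PERMANOVA, respecting repeated sampling of systems. With three systems each, emphasise effect sizes. Convergence is supported if between-treatment distances shrink to about the distances among replicate systems by day 61.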